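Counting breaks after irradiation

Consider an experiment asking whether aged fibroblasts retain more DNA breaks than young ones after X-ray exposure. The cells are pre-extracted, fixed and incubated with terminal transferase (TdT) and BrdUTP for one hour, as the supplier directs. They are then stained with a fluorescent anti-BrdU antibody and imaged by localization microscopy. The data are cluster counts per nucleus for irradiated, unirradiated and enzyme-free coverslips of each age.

A hasty assessment would wrongly reject these counts because the reaction lasted only an hour. That objection belongs to experiments in which TdT must attach a nucleotide carrying a bulky dye. Natural dNTPs in the mix appear to be added much faster, leaving some ends with wholly dark tails. Counting then calls for 50 µM dye-dUTP against 10 µM dNTPs, for about 12 hours at 37 °C.

Here the substrate is BrdUTP, a small analogue that TdT accepts readily. The fluorophore arrives on an antibody after the enzyme has finished, so it cannot slow the tailing. Keep the supplier's conditions and analyse the images as usual.

1. Apply identical clustering settings to every coverslip.
2. Confirm that the enzyme-free counts are low, and subtract them.
3. Calculate the increase over unirradiated cells for each age.
4. Compare those increases across independent cultures.

Report relative numbers of labelled sites, since absolute detection efficiency is unknown. TdT also labels other free 3′ ends, so check for increased overlap with Ku or MRE11 before attributing the difference to double-strand breaks.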